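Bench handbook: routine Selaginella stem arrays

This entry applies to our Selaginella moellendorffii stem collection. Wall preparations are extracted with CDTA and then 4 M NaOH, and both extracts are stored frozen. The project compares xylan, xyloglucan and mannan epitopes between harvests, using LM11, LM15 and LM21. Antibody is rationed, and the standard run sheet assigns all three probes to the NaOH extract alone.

1. Check the targets. The conventional allocation fails for spikemoss pectin, which emerges mainly in NaOH and needs its antibodies there, JIM5 included. This panel targets only hemicelluloses, so that problem does not arise.
2. Probe NaOH alone, as the run sheet specifies. Spikemoss xylan, xyloglucan and mannan signals occur almost entirely in that extract, so CDTA arrays would add little.
3. Compare harvests as usual, using unsaturated spots representing equal starting wall mass, because saturation and uneven loading distort comparisons. Report relative signals, since the assay is semi-quantitative.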